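Dear student,

Silencing a gene is supposed to reveal what its product does. Yet HepG2 liver cancer cells contain hardly any message for the common enzyme NSD1, so silencing it there probably produces just noise and side effects, easily mistaken for its function.

Likewise, wheat lines with shortened chromosomes are supposed to reveal where markers lie. One established line still carries some markers from its missing piece, perhaps relocated elsewhere, and so gives them false addresses. Both results depend on an unverified assumption about the stock. Now consider your proposal.

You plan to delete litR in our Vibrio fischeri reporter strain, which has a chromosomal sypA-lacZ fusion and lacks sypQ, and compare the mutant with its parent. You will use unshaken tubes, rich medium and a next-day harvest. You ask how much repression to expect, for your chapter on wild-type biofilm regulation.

The reporter strain is your HepG2, or your wheat line, and your assumption is that blocking polysaccharide synthesis leaves regulation unchanged. Expect about twice the activity in your mutant. Expect almost no increase, however, with sypQ present. I couldn't have deduced that from the other cases: it is a particular, thinly documented and unexplained fact about this system. Your chapter would overstate repression, despite both strains having the deletion.

Confirming genotypes won't expose this, so do as the wheat mappers do and consult another background. Build wild-type and litR reporter strains with their matrix genes intact. Grow them unshaken under your biofilm conditions, disperse each entire culture, and quote their ratio with a confidence interval. Run your original pair beside them, and present it separately as a test of genetic interaction.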